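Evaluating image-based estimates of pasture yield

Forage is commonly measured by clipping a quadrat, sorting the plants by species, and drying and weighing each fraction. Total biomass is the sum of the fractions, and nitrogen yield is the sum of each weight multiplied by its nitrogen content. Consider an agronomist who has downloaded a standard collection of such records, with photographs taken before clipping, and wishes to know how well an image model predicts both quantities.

Even a standard collection needs checking before it serves as a yardstick. Entering 42.50 g of clover as 4250 g inflates both biomass and nitrogen, and a sensible prediction is then charged with an enormous miss. Since standard deviations depend on squared differences, a few such entries can outweigh hundreds of sound ones.

Work in this order, leaving predictions aside until step 4.

1. List quartiles, standard deviations and extremes in each split. Ask whether a quadrat could hold that much. Skew itself is normal.
2. Compare each species with its usual weights, even where totals look reasonable, and confirm that the fractions add up.
3. Consult photographs of suspect quadrats. Fix weights only on independent evidence, then rebuild both targets. Keep truly lush plots, omit unrecoverable ones, and document each decision.
4. For published and corrected references separately, take d = predicted − reference. Calculate mean absolute error, mean(|d|), and agreement limits, mean(d) ± 1.96 × SD(d).
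5. Present both results, stating how many records were altered or omitted.

The published version allows comparison with earlier work, and the corrected version better describes the model. A large residual alone never warrants omitting a plot.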